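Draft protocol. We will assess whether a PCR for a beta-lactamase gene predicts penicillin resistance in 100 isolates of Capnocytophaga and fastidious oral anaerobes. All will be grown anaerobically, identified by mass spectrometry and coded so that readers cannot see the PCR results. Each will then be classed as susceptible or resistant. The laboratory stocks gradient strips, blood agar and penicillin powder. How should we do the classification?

Comments. Reader expectation would be the usual objection, but your coding deals with it.

The undecided step supplies the standard against which another test is judged. When such a standard overlooks true cases, the new test gets blamed for finding them. Should you pick strips, resistant gene carriers could be classed as susceptible, and a good PCR would seem to give false positives.

In these organisms, strips can read penicillin minimum inhibitory concentrations too low, for reasons not established. They may miss around half of the resistance, although that size is poorly supported. Any resistance rate they give is a probable underestimate, and their susceptible calls need confirmation, so proceed as follows.

1. Classify all 100 by agar dilution, including any already called susceptible by strip, whatever their PCR result.
2. Prepare doubling dilutions spanning the breakpoint in Brucella agar with 5% sheep blood, hemin and vitamin K.
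3. Spot about 100,000 colony-forming units, alongside reference strains.
4. Read after 48 anaerobic hours, extending only if drug-free controls grow poorly.
5. Score the PCR against these results.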